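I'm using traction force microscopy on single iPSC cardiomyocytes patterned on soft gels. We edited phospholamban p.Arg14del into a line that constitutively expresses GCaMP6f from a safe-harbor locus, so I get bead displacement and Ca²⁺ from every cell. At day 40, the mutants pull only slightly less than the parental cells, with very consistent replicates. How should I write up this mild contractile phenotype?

Calling it mild could mistake partly treated cells for untreated ones. Continuous Ca²⁺ buffering by GCaMP6f can strengthen mutants and weaken controls, however consistent your replicates are.

Differentiate both genotypes with and without the reporter, side by side across several batches. Calculate R = mean mutant traction / mean control traction for each condition, and report the reporter-free 1 − R. If R is higher with the reporter, that suggests masking, and absolute forces will show which genotype shifted. Your background may behave differently, so until you have checked, label the present deficit as conditional on sensor expression.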